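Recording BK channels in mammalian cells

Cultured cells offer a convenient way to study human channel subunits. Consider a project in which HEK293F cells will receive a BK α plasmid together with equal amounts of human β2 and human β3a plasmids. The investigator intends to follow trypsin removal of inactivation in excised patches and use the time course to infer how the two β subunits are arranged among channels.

Equal plasmid amounts do not justify assuming equal incorporation: tagged human β2 outnumbers human β3a in channels purified from such cells. In Xenopus oocytes, human β2 has about a sixfold advantage over mouse β3a. There, one injects 4- to 24-fold excess β3a and fits the effective β2 fraction, p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the respective doses and s is one shared advantage. In HEK293F cells, however, the bias may change with transfection ratio, so a shared s cannot be assumed. Treat each mixture's β2 fraction as an unknown, and estimate it before interpreting assembly.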